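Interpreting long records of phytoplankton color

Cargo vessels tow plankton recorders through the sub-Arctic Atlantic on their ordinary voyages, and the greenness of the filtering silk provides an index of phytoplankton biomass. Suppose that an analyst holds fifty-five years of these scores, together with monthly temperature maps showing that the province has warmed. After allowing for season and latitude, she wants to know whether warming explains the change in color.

A warming province does not guarantee warming samples. Routes that creep toward colder water can cancel the entire signal, despite both adjustments. Expect flat or falling temperatures along these sub-Arctic tracks, although shelf routes may follow their regions well.

Evidence covers few provinces, so test each one. From the same maps, assemble all cells and months, and separately those sampled, weighted as in the color analysis. Regress each set on month (as a factor), centered latitude and year. Compare the year slopes and their intervals. Where they conflict, attributing the color change to regional warming requires further evidence.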